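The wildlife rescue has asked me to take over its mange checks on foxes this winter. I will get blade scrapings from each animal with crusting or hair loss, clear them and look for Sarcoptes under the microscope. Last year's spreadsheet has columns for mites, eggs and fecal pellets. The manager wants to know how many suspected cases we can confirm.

Scraping through crust will cut some mites, and hatched eggs leave only shells. With these columns, I could search everything and still log an infested fox as negative. I will add one column for mite pieces (legs, mouthparts or body portions) and another for broken shells (split shells, halves, slivers or scraps), learn both from reference photographs, and have doubtful bits checked. In people, ignoring such pieces may lose up to a third of positives, on slim evidence. For foxes, I will find out by tallying confirmations with and without them.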